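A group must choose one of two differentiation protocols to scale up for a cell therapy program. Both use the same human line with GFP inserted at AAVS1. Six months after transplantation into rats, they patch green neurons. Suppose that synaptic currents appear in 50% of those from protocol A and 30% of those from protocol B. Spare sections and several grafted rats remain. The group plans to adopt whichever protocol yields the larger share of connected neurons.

**1. Why is it too early to choose A?**

Even an AAVS1 reporter can turn off during neuronal differentiation. If B produces faster-maturing neurons that lose GFP, its best-connected cells would go unrecorded, and the better protocol could look worse. This is plausible but little tested, so the group must check.

**2. What should they measure first, and how could it affect the ranking?**

They should identify neurons by STEM121 and NeuN while blind to GFP, then determine each rat's fraction, f, whose native signal would permit live targeting. With v as the connected share of green neurons, the overall share runs from fv to fv + 1 − f. If f were 0.9 for A and 0.4 for B, A would lie between 45% and 55%, and B between 12% and 72%, before sampling error. Either could be better.

**3. What would settle the choice?**

They should record and dye-fill nonfluorescent cells under both protocols, confirm that they are human neurons, and obtain their connected share, u. They can then compare fv + (1 − f)u across animals. Loss of GFP alone does not demonstrate maturity.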